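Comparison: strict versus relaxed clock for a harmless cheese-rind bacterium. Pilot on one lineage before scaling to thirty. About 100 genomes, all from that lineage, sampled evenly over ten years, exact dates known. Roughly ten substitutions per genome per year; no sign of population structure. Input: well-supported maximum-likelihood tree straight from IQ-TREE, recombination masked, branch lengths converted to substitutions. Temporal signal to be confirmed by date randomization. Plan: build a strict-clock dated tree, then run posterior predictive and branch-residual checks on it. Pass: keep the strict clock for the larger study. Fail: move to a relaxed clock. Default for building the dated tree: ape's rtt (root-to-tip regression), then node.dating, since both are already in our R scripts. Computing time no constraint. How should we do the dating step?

The pilot is meant to make a failed check mean that rates vary among branches. That requires a strictly clocklike lineage to pass, so the issue is what else could make it fail.

The data offer few candidates. Ten years at ten substitutions per year should give ample temporal signal, which date randomization will check. Dates are exact, recombination is masked, the topology is well supported and there is no sign of confounding structure. Branch lengths are also in the units a Poisson model needs.

The dating step is less secure. The tree from IQ-TREE is effectively unrooted, and rtt chooses a root by regressing root-to-tip distances on dates. Those distances share branches, so they are not independent, and chance excesses on a few deep branches can shift both the root and the slope. The node.dating step then optimizes node times with that root and the regression rate held fixed. Node times can absorb some error, but the fixed tip dates limit how much. What remains can appear as branches with too many or too few substitutions, which is just what rate variation would produce. Date randomization would not expose this, since strong temporal signal can coexist with a misplaced root or an imprecise rate.

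There is also a mismatch with the checks. This route returns one optimized tree, whereas posterior predictive checks need draws that carry uncertainty in the rate and node times. Residuals from times tuned to the same substitution counts can look too tidy, particularly on short branches. A failure could therefore reflect the fitting, and a pass could reflect overfitting. How large either effect would be here is unknown, but the verdict will set the model for thirty lineages, and the default's only advantage is convenience.

With computing time unconstrained, I recommend replacing rtt and node.dating with Bayesian dating that estimates the root, rate and node times jointly. BactDating does this in R from the existing tree. Select its strict Poisson clock explicitly, allow the root to move, and run both checks across posterior samples instead of on a summary tree. Confirm that independent chains converge, then apply the pass or fail rule as planned.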